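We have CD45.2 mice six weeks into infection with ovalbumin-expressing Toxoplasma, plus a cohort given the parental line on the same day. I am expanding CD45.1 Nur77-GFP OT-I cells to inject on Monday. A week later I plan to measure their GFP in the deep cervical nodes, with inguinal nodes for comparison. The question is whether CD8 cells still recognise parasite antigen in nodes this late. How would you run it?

Add CellTrace Violet just before Monday's injection, and let division decide the answer. After a week, expanded cells can show the same GFP with or without ovalbumin, even when complete dye loss is about five times as common with it.

1. Record starting GFP, label the cells, and inject both cohorts intravenously.
2. On day seven, process cervical nodes, inguinal nodes and brain separately.
3. Identify donors by CD45.1, and use unlabelled host CD8 cells to define complete dye loss.
4. Calculate F = 100 × fully diluted donors / all donors.
5. For each node type, subtract the parental cohort's mean F from the ovalbumin cohort's. A reproducibly positive difference, analysed with experiment as a block, shows antigen-dependent stimulation.

The parental cohort is your negative control. Inguinal nodes can be as positive as cervical nodes, even with little parasite DNA outside the brain. As a check, dye-negative donors should accumulate in the brain only with ovalbumin.

Evidence for the GFP failure is narrow, so see whether it separates your cohorts. Locating recognition would need an earlier harvest, because divided cells recirculate.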